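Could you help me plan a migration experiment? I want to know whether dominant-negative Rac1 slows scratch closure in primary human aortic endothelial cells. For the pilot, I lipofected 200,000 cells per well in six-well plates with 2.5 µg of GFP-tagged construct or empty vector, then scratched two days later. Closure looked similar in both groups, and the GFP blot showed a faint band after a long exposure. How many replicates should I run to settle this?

Fix expression before choosing a replicate number, because a barely expressed mutant may do nothing however often you test it. Plasmid probably triggers innate DNA sensing in these cells, which suppresses the transgene through TBK1/IKKε. Their inhibitor MRT67307 should give you around four- to fivefold more protein.

On day one, use just 500 ng DNA per well (2.5 µg per million cells), with 1 µL P3000 and 3.75 µL Lipofectamine 3000 in Opti-MEM. Bring the complete medium to 5 µM MRT67307 just before the complexes go on. Four hours later, rinse and **feed with medium containing another 5 µM**, or you will lose the benefit.

At 24 hours, wash and change to drug-free medium. Scratch at 48 hours, when expression persists and the cells have had a day without inhibitor. Recovery of signaling is presumed, so give empty-vector wells identical DNA and drug exposure.

Before scaling up, confirm the gain by blotting against a no-inhibitor transfection, and check localization. Also count green cells, since a stronger band cannot show whether enough of the monolayer expresses the mutant to alter closure.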